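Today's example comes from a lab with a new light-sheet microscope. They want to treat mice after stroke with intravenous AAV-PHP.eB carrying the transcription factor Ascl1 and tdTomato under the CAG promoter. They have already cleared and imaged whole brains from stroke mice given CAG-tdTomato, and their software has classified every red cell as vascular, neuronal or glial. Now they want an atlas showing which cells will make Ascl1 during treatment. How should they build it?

The usual move is to relabel the tdTomato map as the Ascl1 map, which assumes that capsid and promoter alone decide who expresses a vector. But this capsid enters through endothelium, and both injury and cargo can alter those cells. With NeuroD1, for instance, endothelium can go from around half of labeled cells to almost none. That evidence is narrow, so Ascl1 needs its own measurement.

So give stroke mice the actual Ascl1 vector, with the dose, route and timing intended for treatment. Run injured and healthy reporter groups beside them. Take brains near day 3, day 7 and the endpoint, since early expression can vanish. Identify cells with markers such as CD31, NeuN and GFAP, and stain for Ascl1 itself. Count core, border and opposite hemisphere separately, both as percentages and per cubic millimeter. Where a population looks dark, test it for cargo RNA and vector genomes.

Your microscope can count every cell in the brain, but the atlas has to come from mice that received the therapy.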